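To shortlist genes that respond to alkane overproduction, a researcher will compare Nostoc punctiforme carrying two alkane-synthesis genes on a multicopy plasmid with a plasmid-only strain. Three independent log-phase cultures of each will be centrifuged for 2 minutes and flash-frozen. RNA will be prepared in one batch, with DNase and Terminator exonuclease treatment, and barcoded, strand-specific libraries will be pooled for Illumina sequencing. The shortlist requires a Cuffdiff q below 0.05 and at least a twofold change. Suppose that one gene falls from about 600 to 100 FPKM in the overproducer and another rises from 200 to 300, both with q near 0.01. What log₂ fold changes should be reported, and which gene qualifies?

The log₂ fold changes are about −2.58 for the first gene and +0.58 for the second, expressed as overproducer relative to the plasmid-only control. Only the first gene qualifies.

For the first gene, the ratio is 100/600, or one sixth, and log₂(1/6) is −2.58. For the second, the ratio is 300/200, or 1.5, and log₂(1.5) is +0.58. A change of at least twofold in either direction requires an absolute log₂ value of at least 1. Both genes pass the significance criterion, with q near 0.01, but only the sixfold decrease passes the size criterion. The second gene has a statistically supported increase that is too small for this shortlist.

The design supports taking these values at face value. The plasmid-only strain accounts for carrying the vector, the three independent cultures provide biological replication, and the q values already allow for testing many genes. Terminator exonuclease removes RNAs bearing a 5′ monophosphate and so affects which transcripts are recovered, but both strains receive the same treatment in one batch, and each gene is compared with itself. Both genes are also well expressed, so neither ratio depends on a denominator near zero.

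The researcher should list the first gene as downregulated about sixfold in the overproducer, with a log₂ fold change of −2.58 and q of about 0.01.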